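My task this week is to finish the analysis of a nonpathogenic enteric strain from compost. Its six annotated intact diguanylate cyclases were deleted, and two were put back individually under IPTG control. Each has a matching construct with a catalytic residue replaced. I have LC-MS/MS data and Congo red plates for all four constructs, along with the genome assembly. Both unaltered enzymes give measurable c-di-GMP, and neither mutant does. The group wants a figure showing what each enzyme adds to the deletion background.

I could draw the baseline at the two mutants, but neither represents the deletion background alone. Expressing a dead cyclase can erase the measurable pool from a strain that would otherwise look much like wild type. Their agreement is no reassurance, because both could be doing it. I must not assume that they are, since the evidence rests on one strain and other groups' results vary. An empty vector will settle it here.

First, I will put that vector into both wild type and the deletion strain. I will regrow them with the four existing strains, using the same IPTG, antibiotics and growth phase. The Congo red plates get these controls too, because a dead protein can have a phenotype.

Second, I will draw the baseline at the empty-vector deletion strain. Subtracting it from each active construct gives the requested net effect, and subtracting it from each mutant shows what that protein does alone. I will reserve active minus mutant for testing dependence on catalysis.

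Third, I will plot nondetects as upper bounds. A baseline at three times the detection limit would mean that an undetectable mutant lowered it at least threefold. If the baseline is undetectable too, I will report no detectable accumulation under these conditions, with the limit.

Fourth, if c-di-GMP persists, I will search the assembly for cyclase pseudogenes with whole catalytic domains past a stop or frameshift, noting possible restart codons. I will clone each through the position of its intact ortholog's stop, tag both ends to see fragments, and compare its c-di-GMP with empty vector and a construct lacking the domain. Positives then get deleted from our background and compared with their immediate parent, since overexpression cannot establish a native contribution.

Last, I will check other times and media with a riboswitch reporter. Until the new cultures are measured, my draft will say that both enzymes produce c-di-GMP and that the baseline remains undetermined.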